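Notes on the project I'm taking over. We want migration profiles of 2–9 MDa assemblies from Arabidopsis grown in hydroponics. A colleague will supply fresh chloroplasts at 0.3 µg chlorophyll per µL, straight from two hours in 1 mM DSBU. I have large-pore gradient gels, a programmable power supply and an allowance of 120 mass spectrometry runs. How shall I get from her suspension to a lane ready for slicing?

Habit says that big, delicate complexes need the softest treatment available. But these will reach me already braced by covalent bonds. Bracing tends to move the difficulty from survival to release, because whatever holds a structure together may also hold it to everything nearby.

Here that probably means thylakoids knitted together by DSBU, though nobody has proved it. What is known is that such chloroplasts give up little to digitonin, and mostly species under 2 MDa to dodecyl maltoside. With either, I would spend my runs on depleted slices and conclude that large assemblies are uncommon.

I'll use SDS, then, and count on the links to keep partners attached. The evidence is modest and concerns recovery, so I won't claim native structures or true masses. I'll also ask for a portion without DSBU, which should lack the heavy signal.

Each suspension gets an equal volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature, I'll clear for two minutes at 20,000 × g and load 20 µg chlorophyll. There will be no Coomassie, and the cathode buffer will contain 0.1% SDS. I'll ramp to 100 V over 45 minutes, then to 460 V over 18 hours.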